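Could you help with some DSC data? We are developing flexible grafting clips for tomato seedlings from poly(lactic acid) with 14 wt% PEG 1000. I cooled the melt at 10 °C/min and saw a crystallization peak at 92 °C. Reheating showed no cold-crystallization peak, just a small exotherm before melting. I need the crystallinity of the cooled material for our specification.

Most people would first try the α′ enthalpy, given the low peak and the exotherm. But PEG lets PLA form α below 100 °C, and that exotherm can come from a little α′ growing unnoticed during reheating. Dividing by 80 instead of 104 J/g would inflate your answer by about 30%.

Treat the scans separately.

1. Provisionally assign cooling crystals to α and reheating gains to α′. Direct evidence covers few conditions, so check a cooled specimen by X-ray diffraction.
2. Convert both scans to specific heat. Integrate the excess over the blend's liquid baseline from the melt to T, then divide by the actual PLA mass fraction, allowing for exuded PEG. Call this H(T).
3. For cooling, report the maximum of H(T)/Δhα(T) as Xα, stating the calibration Δhα = 45.7 + 0.74T − 0.0011T² J/g, with T in °C.
4. For reheating below the exotherm, calculate the added α′ as (H − XαΔhα)/(Δhα − 24.8).
5. Confirm that both scans give the same H just above the glass transition.

Your specification needs only Xα.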